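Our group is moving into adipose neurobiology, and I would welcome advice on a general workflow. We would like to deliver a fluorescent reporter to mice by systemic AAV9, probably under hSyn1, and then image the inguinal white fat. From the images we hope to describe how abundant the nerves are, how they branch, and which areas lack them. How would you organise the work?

A viral reporter image shows only those axons that contain enough reporter to be seen, so a dark area may still be full of nerves. In inguinal fat, systemic AAV9 with hSyn1 can leave out the fibres positive for tyrosine hydroxylase (TH) and CGRP. That would distort abundance, branching and absence alike. Some labs fare better than others, so begin by finding out what your own preparation labels.

First, set up a small pilot with the exact vector, batch, dose and route intended for the main work. A reasonable starting point is 1e12 vector genomes of AAV9-hSyn1-EGFP given retro-orbitally, with tissue taken at four weeks. Include a saline-injected animal.

Second, stain the pads for the reporter, TH and CGRP together. The two markers are the essential part, since they show axons whether or not the virus has labelled them. Anti-GFP staining by itself will not reveal the missed fibres.

Third, image several parts of the depot, using the saline tissue to establish how much signal is autofluorescence. Take each marker in turn and estimate the fraction of its axons that also contain reporter. If coverage is good for both, you can adopt hSyn1 and stop here.

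Fourth, if coverage is poor, repeat the pilot with EF1α while holding the capsid, reporter, dose and route constant. EF1α labels both classes throughout this depot, although some individual axons may stay dark and non-neuronal background is higher. CAG reaches both too, but seems to bring still more background.

Finally, compare the vectors on the axons they reveal before you consider how clean the images look. If both fail, investigate your injections, the titre and the capsid. If EF1α labels the classes that hSyn1 leaves out, build your workflow on EF1α.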